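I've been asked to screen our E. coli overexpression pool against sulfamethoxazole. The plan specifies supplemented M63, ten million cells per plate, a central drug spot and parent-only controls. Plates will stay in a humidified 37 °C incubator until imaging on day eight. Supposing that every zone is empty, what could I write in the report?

One look and a negative result: could I be confusing late with absent? Leaves engineered to make bioplastic can seem inactive when harvested at peak reporter expression, probably because the polymer lags behind.

That mistake needs a deadline borrowed from something faster. With sulfonamides it would be the usual 48 hours, when the lawn is done but resistant colonies may be days from visibility. My reading falls on day eight, beyond the week that these drugs call for on this medium. The premature deadline isn't there.

So I'll image as planned and take empty zones at face value. I'd write, "No resistance was detected in this library under these conditions."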